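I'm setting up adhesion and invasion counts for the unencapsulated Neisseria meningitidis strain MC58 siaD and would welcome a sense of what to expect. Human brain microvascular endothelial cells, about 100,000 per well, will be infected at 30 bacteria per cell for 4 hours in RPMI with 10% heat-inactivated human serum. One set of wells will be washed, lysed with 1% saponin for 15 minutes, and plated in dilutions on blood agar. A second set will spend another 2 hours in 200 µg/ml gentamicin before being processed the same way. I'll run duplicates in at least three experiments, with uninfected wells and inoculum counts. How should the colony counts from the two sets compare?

Let's start with what goes into a well: 100,000 cells at 30 bacteria each means 3 million bacteria. With a doubling time of roughly 40 to 60 minutes and some lag, we could have tens of millions to around a hundred million by 4 hours. Growth and attachment run together, so percentages of the inoculum can look inflated. Counting the supernatant at 4 hours gives us a better denominator, but growth affects both sets equally up to that point.

Could the serum kill them first? An unencapsulated strain is very sensitive to complement, but heat inactivation removes that threat. The serum still supplies vitronectin and fibronectin, which bridge Opc to endothelial integrins, and the missing capsule exposes Opc. We therefore expect good attachment and measurable uptake.

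Next, does gentamicin kill fast enough? If we have 10 million bacteria outside and 100,000 inside, we need about four logs of killing to bring the background down to 1% of the signal. At 200 µg/ml we are tens of times above the usual inhibitory concentration, and 2 hours should achieve that, while entry into host cells is slow. Plating the final wash checks for free survivors, and washing well before lysis prevents antibiotic carryover.

Finally, could saponin kill these unencapsulated bacteria? It acts mainly on cholesterol, which the host membranes have and meningococci lack. Fifteen minutes should cost us little, and both sets receive the same exposure.

We should therefore see far fewer colonies after gentamicin. As rough estimates, the first set should give 1 to 10 million CFU per well and the second 10,000 to 100,000, so about 1%, plausibly anywhere from 0.1% to several percent. The first count is adherent plus internalised bacteria, and the second is internalised bacteria that survived the extra 2 hours. Subtracting gives us adhesion, which will be nearly the whole first count.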